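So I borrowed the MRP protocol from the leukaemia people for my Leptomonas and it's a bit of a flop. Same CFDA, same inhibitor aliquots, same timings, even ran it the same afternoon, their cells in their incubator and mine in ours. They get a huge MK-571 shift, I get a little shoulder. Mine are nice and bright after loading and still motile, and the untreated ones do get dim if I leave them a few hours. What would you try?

I'd lengthen the chase. Their incubator is presumably at 37°C and yours nearer 26°C, where transport is slower, and dimming over hours fits that.

Sample at 0, 1, 2 and 4 hours with and without MK-571, keeping it present throughout. Choose the time with the best ratio of medians while the cells are still motile. For a quicker assay, try a parallel 30°C chase in prewarmed medium with a PI check, as Leptomonas may tolerate 37°C poorly.

If the treated cells fade just as fast, their pump may be less sensitive to MK-571. Try two to four times the dose without serum, which binds it, then fall back on probenecid. A loaded tube kept on ice gives you a reference for full retention.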